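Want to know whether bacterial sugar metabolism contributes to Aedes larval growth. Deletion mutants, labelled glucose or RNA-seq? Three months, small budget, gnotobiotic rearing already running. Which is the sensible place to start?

Start with deletion mutants, since they directly test whether a bacterial pathway matters to the larva and suit the rearing you already have. Labelled glucose shows where carbon goes and RNA-seq shows what is expressed, but neither establishes an effect on growth, and either could swallow your budget.

If E. coli K-12 supports your larvae, order Keio mutants and their parent, BW25113. I'd try ptsI and ptsG for uptake, pgi and pfkA for glycolysis, zwf for the pentose phosphate pathway and glgA for glycogen synthesis. Check each by PCR. Making deletions in a native isolate is only worthwhile on this schedule if its genetics already work.

Rear larvae individually, about 24 per strain and dose in each of three independent batches, including parent and sterile controls. Use washed cells at both about 10³ and 10⁸ CFU/ml, raising the low dose if the parent doesn't reliably support development. A heavy inoculum can hide a metabolic defect, probably by supplying ready-made nutrients, though whether this applies to sugar pathways is uncertain. Score pupation and adult emergence daily and measure length on a fixed day.

The main trap is that a mutant which grows poorly simply provides fewer bacteria. Plate water and washed larvae at two time points, especially at the low dose. Poor development with normal counts points to metabolism, whereas rescue by topping up the bacteria is ambiguous, since extra cells are also food. Keep added sugar out of the initial diet, then use it as a follow-up variable.

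Allow two weeks for setup, six for screening and the remainder for complementing the best one or two hits.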